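Dear student,

Seeing the signalling protein Hedgehog stuck inside cultured fly cells, a hasty reader blames its membrane anchor. Yet Hedgehog needs cholesterol to mature, and insect cells cannot make any. When they overproduce the protein, ordinary medium can supply too little, and unfinished precursor stays behind.

Likewise, a protein secreted by the yeast Pichia can seem hopelessly unstable in diluted medium. Dilution also shrinks the nitrogen reserve, and the hungry cells possibly release protein-digesting enzymes. Both cultures have ample fuel, and in both the protein takes the blame for an apparent gap in provisions.

That brings me to your plan.

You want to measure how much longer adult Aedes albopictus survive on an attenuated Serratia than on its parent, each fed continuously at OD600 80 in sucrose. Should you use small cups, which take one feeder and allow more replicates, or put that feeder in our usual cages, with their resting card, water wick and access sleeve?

The cups also assume that whatever delivers the calories delivers everything else. When that fails, deprivation gets counted as an effect of treatment. Sucrose is your fuel, and clean water could be your cholesterol or nitrogen, so the bacteria may look too deadly.

In Aedes aegypti, limited evidence indicates that separate water adds about three days to median survival with wild-type Serratia but twelve with an attenuated mutant, for reasons still untested. Withholding it narrows the very gap you want. In your species I can only suspect this, so choose the cages, renew the wicks daily with sterile water, and keep them clear of the sugar. For both strains and a sucrose control, also run matched cages without water, and compare how much each group gains from having it.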